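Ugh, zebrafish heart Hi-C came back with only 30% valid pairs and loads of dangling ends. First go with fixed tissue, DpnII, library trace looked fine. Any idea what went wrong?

Lots of dangling ends most often means the DNA was cut and biotinylated but didn't ligate well. The library trace can't reveal that, since ligated and unligated fragments look the same after shearing.

With fixed heart, I'd first suspect poorly released nuclei, because muscle clumps restrict enzyme access and retain SDS. Dounce thoroughly, filter at 40 µm and check under the microscope. After SDS, quench with at least 1% Triton X-100 for 15 minutes at 37 °C. If you fixed hard, drop to 1 to 2% fresh formaldehyde for 10 to 15 minutes.

Next comes the fill-in and ligation chemistry. Partly filled ends won't blunt ligate, and ATP deteriorates in repeatedly thawed buffer. Pellet the nuclei out of DpnII buffer into NEBuffer 2, fill in with Klenow and fresh nucleotides for 60 to 90 minutes at 37 °C, then ligate with about 2,000 cohesive end units of T4 ligase in fresh buffer for four hours at room temperature.

The third possibility is that unligated ends are getting through the pulldown. Remove their biotin with T4 DNA polymerase before shearing, and wash the streptavidin beads with Tween buffer at 55 °C.

Before using more fish, look at where the dangling reads start. Starts at DpnII sites implicate ligation or biotin removal, while random starts suggest broken DNA or nonspecific bead binding, which call for faster, colder dissection and stricter washes. On the next run, save undigested, digested and ligated aliquots for a decrosslinked gel. The digested smear should move clearly upward after ligation. Cultured cells processed alongside will separate a tissue problem from bad reagents, and if only the hearts keep failing, a commercial tissue Hi-C kit is a sensible fallback.

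Your current library may still be usable, though. If duplicates are low and the valid pairs include plenty of cis contacts beyond 20 kb, deeper sequencing could get you compartments and domains.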